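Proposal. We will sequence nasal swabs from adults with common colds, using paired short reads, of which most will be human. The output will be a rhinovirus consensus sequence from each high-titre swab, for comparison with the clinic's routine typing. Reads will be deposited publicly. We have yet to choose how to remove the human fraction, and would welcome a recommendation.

Review. Most of these data will be discarded before analysis, which invites the question of whether the result hangs on a few reads near the dividing line. Counts of rare things often do, since a small loss can put them below detection. Thus very-sensitive-local, unpaired Bowtie2 can reduce nasal bacterial richness in Sylph by about two-thirds, probably by removing bacterial reads or the human reads behind false calls.

That problem needs an endpoint built on marginal detections. Yours is a viral consensus from high-titre material, and viral consensus coverage is essentially the same under default and strict filtering.

Use ordinary stringent host removal, as befits a public deposit. Align to T2T-CHM13 with `--very-sensitive-local`, treating mates independently, and retain pairs in which neither aligns. Build the consensus from those reads and deposit the same files.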